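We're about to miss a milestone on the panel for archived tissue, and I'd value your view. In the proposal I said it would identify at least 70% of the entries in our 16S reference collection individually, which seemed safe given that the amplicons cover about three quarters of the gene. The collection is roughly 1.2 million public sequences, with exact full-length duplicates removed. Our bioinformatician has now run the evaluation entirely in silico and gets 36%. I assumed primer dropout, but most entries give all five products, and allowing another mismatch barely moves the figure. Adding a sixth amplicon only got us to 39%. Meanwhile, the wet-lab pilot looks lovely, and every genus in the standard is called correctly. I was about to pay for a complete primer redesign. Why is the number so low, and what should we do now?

Most likely, many entries are identical across your amplicons, and 36% is about what a sound panel should give on a large unclustered collection. Removing exact duplicates leaves sequences differing only by length, sequencing errors or a base outside your targets. One neighbour matching across your amplicons makes an entry non-unique, so covering 75% of the gene doesn't mean resolving 75% of entries. Hold off on the redesign, since new primers with similar coverage are unlikely to approach 70%.

- Group entries by their combined amplicon sequences and inspect where group members differ.
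- Repeat the evaluation using the whole gene, trimmed to common ends, with ambiguous bases not counted as differences. If that falls below 70%, no redesign will deliver it.
- Check how many groups contain just one species or genus. Add targets only where important organisms remain confused.

Tell the funder now, reporting the 36% alongside the pilot, and propose a milestone based on the taxonomic resolution and group sizes you've counted. Combining amplicons can shrink groups greatly while leaving most entries non-unique. The pilot supports genus calls, so species claims need their own validation.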